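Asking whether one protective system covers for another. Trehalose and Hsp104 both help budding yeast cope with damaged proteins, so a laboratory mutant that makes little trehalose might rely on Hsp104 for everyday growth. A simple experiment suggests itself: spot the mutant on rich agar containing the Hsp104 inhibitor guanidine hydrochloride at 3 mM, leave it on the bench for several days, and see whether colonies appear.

Run this assay at 30°C, with wild-type and drug-free controls beside the test. At a bench temperature of about 22°C, 3 mM guanidine inhibits colony growth of wild-type laboratory yeast on rich agar and can prevent it altogether. This holds for both auxotrophic and prototrophic strains. An empty bench plate thus cannot establish anything about trehalose or Hsp104. At 30°C, the wild type is barely affected.

First, dissolve guanidine hydrochloride in water and prepare YPD agar with and without it, using 3 mL of a 1 M stock per liter for 3 mM. Second, adjust mutant and parent cultures to equal density and make serial dilutions. Third, spot both series on both media and incubate the plates together at 30°C. Finally, compare each strain with its own drug-free spots. A mutant that loses much more growth than its parent is sensitive to guanidine, and an HSP104 deletion or dominant-negative allele then tests whether it needs Hsp104.

Extra steps apply only when a strain or question requires cool growth. Spot dilutions of one wild-type culture on a single batch of 0 and 3 mM plates, at both the working temperature and 30°C. Inhibition confined to the cooler drug plate, the expected result near 22°C, indicates cold toxicity. Inhibition at both temperatures calls for checking the stock and strain, and no inhibition means that 3 mM can stay. With cold toxicity, the first thing to try is a series of 0, 0.5, 1, 2 and 3 mM at the actual temperature and plating density. Choose the highest dose allowing near-normal wild-type growth and confirm that it still inhibits Hsp104, for example by prion curing, since a dose both tolerated and effective may not exist.

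The trehalose question does not require cool growth. Spot the mutant and parent on 0 and 3 mM YPD, and put both plates in the 30°C incubator.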